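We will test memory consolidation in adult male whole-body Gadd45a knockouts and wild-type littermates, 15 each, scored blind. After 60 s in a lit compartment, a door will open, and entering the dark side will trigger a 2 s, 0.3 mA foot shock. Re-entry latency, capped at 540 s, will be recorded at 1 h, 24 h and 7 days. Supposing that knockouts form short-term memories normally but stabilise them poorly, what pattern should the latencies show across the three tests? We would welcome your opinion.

Inhibitory avoidance sets a mouse's preference for darkness against its memory of being shocked there, so a longer latency indicates better retention. Performance at 1 h rests mainly on short-term memory, whereas performance at 24 h and 7 days requires consolidation, which depends on new transcription and protein synthesis.

A whole-body knockout could conceivably alter pain sensitivity and make the same 0.3 mA shock less aversive. That would weaken the original learning, however, and should already shorten latencies at 1 h. Here short-term memory is supposed to be normal, and the design checks this directly. Comparable 1 h latencies below the cap would make shock sensitivity a poor explanation for a gap that opens only later.

Both genotypes should therefore enter quickly during training, probably within tens of seconds, and then show similarly prolonged latencies at 1 h. At 24 h, wild types should still hold back, while knockouts should re-enter sooner. At 7 days, the knockouts should remain below the wild types and may be approaching their training latencies. Wild types may also decline somewhat through forgetting and repeated unshocked testing, so the gap need not keep widening.

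The signature of poor stabilisation is a genotype-by-time interaction, with no difference at 1 h and shorter knockout latencies at both later tests.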